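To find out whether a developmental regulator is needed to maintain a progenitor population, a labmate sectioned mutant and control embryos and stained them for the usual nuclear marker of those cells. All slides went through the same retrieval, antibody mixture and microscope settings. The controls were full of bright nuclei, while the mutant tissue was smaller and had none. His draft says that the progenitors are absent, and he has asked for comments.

Processing everything identically and relying on a bright control is normal practice, but it shows only that the stain detects normal amounts of protein. If the deleted regulator helps drive the marker, mutant cells may be present and too dim to see. A reduced population can then be scored as zero. The most important repair is to establish sensitivity in the mutant itself.

1. He should find a stage or site where the cells persist in mutants and cut adjacent sections there. Bright neighboring tissue is no substitute.
2. He should compare pretreatments on those sections, each with a no-primary control. For weak PAX7, he would rehydrate lightly fixed 10–12 µm sections in PBS and test citrate alone, acetone alone and citrate followed by acetone. The citrate treatment is pH 6 at 95°C for 15 minutes, with 20 minutes of cooling. The acetone treatment is −20°C for 10 minutes, with 10 minutes of air-drying.
3. He should block in 5% horse serum with 0.5% Triton for 1–3 hours at room temperature. Primary antibody goes on overnight at 4°C, followed by secondary for 45–60 minutes at room temperature.
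4. He should pick the treatment that best reveals specific mutant nuclei and repeat both genotypes with it.
5. He should divide counts by the area of the relevant tissue, outlined with a separate stain such as myosin for muscle. Intensity should be reported separately and compared only under identical processing.
6. He should use independent markers or a lineage reporter to see whether cells have differentiated or simply lost the marker.

Acetone can uncover PAX7 cells that citrate and Triton miss, but the evidence is narrow and the size of the benefit is unknown. Other antigens need their own optimization, and acetone can damage epitopes and fluorescent reporters. For now, his draft should say that no marker-positive cells were detected under these conditions.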